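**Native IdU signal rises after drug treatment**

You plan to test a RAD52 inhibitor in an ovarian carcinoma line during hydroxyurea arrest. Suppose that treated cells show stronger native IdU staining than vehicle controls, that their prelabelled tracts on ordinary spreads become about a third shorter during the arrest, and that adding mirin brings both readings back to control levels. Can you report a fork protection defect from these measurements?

**Interpretation:** Yes. Loss of previously labelled DNA during a stall, prevented by mirin, is the standard evidence for MRE11-dependent fork degradation.

Extra work is called for when nascent single-stranded DNA increases while tracts keep their full length, as happens in RAD52-inhibited MRC5SV40 fibroblasts in hydroxyurea. There, ordinary fibres can give a false impression of protection, and the next step is to compare direct spreads with mock-digested and S1 nuclease-digested samples.

Your ordinary spreads would already show the shortening and its rescue. Using the same class of inhibitor does not create a need for S1, since the degradation is visible without it.

**Action:** Continue with direct spreading. Score coded slides for vehicle, inhibitor, mirin alone and inhibitor plus mirin, all harvested at the same time. Calculate the ratio of second-label to first-label length for each two-colour fibre, and compare medians across independent repeats. Present the native staining as supporting evidence, and report that the inhibitor causes mirin-sensitive degradation of nascent DNA in this line.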